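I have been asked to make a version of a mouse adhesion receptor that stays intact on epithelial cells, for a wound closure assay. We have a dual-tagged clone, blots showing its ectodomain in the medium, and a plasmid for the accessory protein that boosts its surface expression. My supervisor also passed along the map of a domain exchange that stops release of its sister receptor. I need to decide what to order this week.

A fragment's size reflects where that particular protein was cut, so our own bands can tell me what the sister's map cannot. I remember that the Frazzled exchange protecting fly Robo1 fails to protect Robo3 and also costs it detectable binding to RPTP69d, its surface-promoting partner. That is only one chimera in culture, but a similar failure here could slow wound closure and have me wrongly crediting shedding.

So I will order truncation standards first and run them beside our deglycosylated fragments. Once I have located the cut, I will design several short deletions and same-length substitutions, sparing the folded domains.

At matched expression, I want the cytoplasmic tag to show a clearly lower fragment/(fragment + full-length), and I want less ectodomain in the medium. Each survivor must still pull down its ligand and the accessory protein. Adding that protein must also lift biotinylated/input receptor as it does for wild type.

Only then will I scratch any monolayers. If every resistant mutant loses the partner, I cannot blame a closure defect on shedding alone.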